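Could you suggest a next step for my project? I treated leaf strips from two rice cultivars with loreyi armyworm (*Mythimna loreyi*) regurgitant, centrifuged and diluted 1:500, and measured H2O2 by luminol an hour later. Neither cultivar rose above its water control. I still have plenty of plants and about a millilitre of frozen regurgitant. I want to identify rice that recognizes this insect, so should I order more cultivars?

Retest these two with dialyzed regurgitant first. Even at your dilution, crude secretions dim the luminol reaction enough to conceal a real response. Small molecules appear responsible, so boiling is a poor bet, and extra dilution sacrifices the stimulus along with the inhibitor.

Measure the volume of your cleared, unheated stock, saving a little, and dialyze it through a 3.5 kDa membrane. Overnight in plenty of cold water, changed several times, is a sensible start. Recover the bag's contents and measure their volume.

Next, prepare leaf-free tubes of water, crude stock and dialyzed stock at working strength, with and without 2 µM H2O2. After five minutes, divide the light gained from the spike in each stock by that gained in water. Keep dialyzing if the dialyzed stock's ratio is far below one.

Treat rested strips at 1:100, based on the original volume. Read them and their water controls beforehand and after roughly one, three and five hours. Your answer will cover the larger elicitors only, because fatty acid conjugates and short peptides can be lost.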